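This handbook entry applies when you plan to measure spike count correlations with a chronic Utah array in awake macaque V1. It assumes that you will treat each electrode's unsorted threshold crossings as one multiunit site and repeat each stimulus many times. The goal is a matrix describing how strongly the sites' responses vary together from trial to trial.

The essential step is to whiten across channels before detecting spikes. If you simply threshold each electrode, large fractions of crossings coincide within ±0.5 ms at sites hundreds of micrometres apart, and correlations come out broadly higher. Shared background voltage is a likely but unproven cause, and hardware crosstalk is another candidate. Whitening can suppress both.

1. Record continuous voltage on every channel, because whitening cannot be done on timestamps.
2. Apply a third-order Butterworth high-pass at 300 Hz, forward and backward. This removes slow potentials without shifting spike times.
3. Subtract the across-channel median at each sample to get X (channels × samples). This reduces signal common to the array, but should not be assumed sufficient.
4. Decompose the channel covariance, C = EΛEᵀ, and form the ZCA matrix W = EΛ^(−1/2)Eᵀ. Regularize near-zero eigenvalues, which would otherwise amplify noise enormously.
5. Mark 3σ crossings in WX and re-estimate C from X with those events excluded, so that it describes the background. Recompute W and apply it to all of X.
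6. Detect at 6σ of the whitened background, since the old voltage thresholds no longer apply. Align each event to its local minimum for consistent timing.
7. Reject deflections beyond 20σ as probable artefacts. Where two minima lie within 0.2 ms, keep the lower to avoid double counting.
8. Compare each pair's ±0.5 ms coincidences with those after jittering times by a few milliseconds. Chance is about 3% when the partner fires at 30 spikes/s. An excess is a reason to examine the reference, ground and affected channels.

Expect far fewer coincidences and lower correlations, with rates and waveforms preserved on most channels. For archives containing only spike times, report correlations both with and without the coincident events. For every session with continuous voltage, build the matrix from the whitened detections.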